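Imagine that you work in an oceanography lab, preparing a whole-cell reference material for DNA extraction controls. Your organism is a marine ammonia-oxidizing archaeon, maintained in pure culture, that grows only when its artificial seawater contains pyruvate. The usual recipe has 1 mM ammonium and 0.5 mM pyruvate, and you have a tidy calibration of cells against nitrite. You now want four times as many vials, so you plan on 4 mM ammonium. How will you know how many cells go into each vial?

Quadruple the pyruvate when you quadruple the ammonium. Keep it at half the molar ammonium or more, counting any later feeds, which here means at least 2 mM.

Why should an organism that fixes its own carbon care? Because pyruvate is its protection against the peroxide it generates, and each molecule that reacts is gone. Oxidize more ammonia, and you spend more protection.

Now, you might expect the nitrite curve to warn you when that protection runs out. But cells can stop dividing and go right on oxidizing. Your calibration then turns the extra nitrite into imaginary cells, every vial gets an inflated label, and everyone using your reference concludes that their extractions are poor.

So count early, and divide the gain in cells by the gain in nitrite. Repeat that late in the run. If counts have levelled off under a rising nitrite curve, top up the pyruvate and see whether they climb again. Our one-to-two rule is a rough recipe from the soil species Nitrososphaera viennensis, so your marine strain needs that check. Label the vials from the final count.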